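Can observing a process change its course? Plant physiologists track photosynthesis with brief, intense flashes. In chilled, brightly lit Arabidopsis, flashing more often than hourly appears to inhibit the plants, possibly by overloading machinery that the cold has slowed. The damage is easily blamed on cold alone.

Cell biologists time division with fluorescent proteins. One of these, the histone fusion H1-Maroon1, can slow the multiplication of human U2OS cells, perhaps by disturbing DNA packing. In both cases, the tool's contribution is credited to the biology.

**Worked case**

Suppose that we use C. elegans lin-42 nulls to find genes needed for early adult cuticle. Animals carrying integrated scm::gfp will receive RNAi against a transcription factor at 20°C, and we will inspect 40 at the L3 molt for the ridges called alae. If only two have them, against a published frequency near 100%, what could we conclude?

These animals carry a visual aid that the published ones may lack, and anything it does will be attributed to the treatment. The reporter corresponds to the flashes or the histone, and the RNAi to the cold. We could thus name an irrelevant gene as a timing regulator.

The analogy cannot supply the direction, but that is known: scm::gfp alone nearly eliminates precocious alae in lin-42 nulls, possibly because its repeated promoters sequester a required factor. The result would therefore establish nothing about the gene.

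Unlike flashes, an integrated array cannot be applied less often. Repeat the knockdown in unmarked nulls beside an empty-vector control, hatching both onto food at low density. Score absent, partial and complete alae by DIC in at least 20 of each, and claim suppression only if it persists there.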